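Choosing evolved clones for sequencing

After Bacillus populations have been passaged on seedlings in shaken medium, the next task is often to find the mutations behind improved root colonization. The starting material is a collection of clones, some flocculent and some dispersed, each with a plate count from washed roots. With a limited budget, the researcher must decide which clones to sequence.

Choose clones only after measuring how well each spreads to a fresh root. Washing can strip the thick biofilms of flocculent clones, so counts alone may exclude the most interesting mutants. Dip colonized seedlings gently twice, leave attached flocs in place, and photograph before and after. Pair each with a sterile seedling in fresh medium, shake for 48 hours, then rinse the new root, disperse its bacteria and plate them. Favor this ranking when it contradicts direct counts and stripping is heavy. The evidence covers only one lineage, so check your images.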